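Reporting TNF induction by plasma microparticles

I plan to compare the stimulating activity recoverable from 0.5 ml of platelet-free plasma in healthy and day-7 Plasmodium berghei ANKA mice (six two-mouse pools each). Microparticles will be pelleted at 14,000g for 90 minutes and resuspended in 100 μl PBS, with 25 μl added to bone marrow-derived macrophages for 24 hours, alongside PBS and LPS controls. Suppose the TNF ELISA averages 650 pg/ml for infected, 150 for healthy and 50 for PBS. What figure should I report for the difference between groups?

Your comparison is activity recovered from equal plasma volumes, so a greater number of particles in infected mice is part of the result and needs no correction. Each well receives a quarter of the pellet, equivalent to 125 μl of plasma. The question is whether anything else in the handling contributes unequally.

The pellet will retain a little plasma, bringing anticoagulant and, in infected mice, some TNF. If roughly 5 μl remains, about 1.25 μl reaches each well. In an illustrative 200 μl culture, that plasma would need around 80 ng/ml TNF to explain your difference, far above what is plausible. The anticoagulant is similarly diluted, so it should not appreciably deplete calcium or alter the response.

The PBS dilutes the medium, but does so equally in your control provided that also receives 25 μl. Endotoxin from shared buffer or plastic would tend to raise both groups, and the low healthy value leaves little room for it. Tube adsorption and incomplete pelleting will lose some particles, but you have defined the quantity as recoverable activity, so those losses do not invalidate it.

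Report that infected preparations induced 500 pg/ml more TNF than healthy preparations, per 125 μl plasma equivalent over 24 hours. Give the three means, the culture volume and a confidence interval based on six pools per group. The PBS background cancels in that difference, since 600 minus 100 is also 500. If you add a fold change, it is sixfold above background, or 4.3-fold using raw values, and should be labelled accordingly. It describes the TNF response, and does not establish sixfold more active material or greater potency per particle.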